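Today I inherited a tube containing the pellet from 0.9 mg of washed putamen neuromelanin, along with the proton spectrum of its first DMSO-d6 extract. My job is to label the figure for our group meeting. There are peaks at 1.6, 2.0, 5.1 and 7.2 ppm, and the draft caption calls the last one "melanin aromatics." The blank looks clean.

That blank never touched the pellet, so it tells me nothing about what the pellet carried. Only around 45 µg will have dissolved, little enough for stray compounds to stand out. I expect the 7.2 ppm peak to wash away, so I am deleting its label.

I will extract this pellet three more times, stirring gently for 48 hours in fresh solvent without sonication. Every extract gets the same long, water-suppressed acquisition. After running DOSY, I will label peaks that survive and diffuse no faster than dolichol at 5.1 ppm.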